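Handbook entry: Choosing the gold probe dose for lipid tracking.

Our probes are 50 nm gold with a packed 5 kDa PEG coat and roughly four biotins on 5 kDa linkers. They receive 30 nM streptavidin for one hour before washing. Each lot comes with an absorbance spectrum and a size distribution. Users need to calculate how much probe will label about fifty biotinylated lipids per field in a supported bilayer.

1. Establish the active fraction before calculating a dose. Equal-length PEG hides biotin, so counting gold can greatly overcount working probes.
2. Estimate occupancy as 1 − exp(−kCt), using molar protein concentration and seconds. With k around 10²–10³ M⁻¹s⁻¹, this recipe fills a tenth of the sites or fewer. That range is approximate, so check each lot.
3. Change the filler PEG to 3 kDa, keeping the 5 kDa linker. This step matters most because it exposes the biotin. Existing stock needs micromolar protein.
4. Drip particles into stirred streptavidin at 30, 300 and 3,000 nM. Slow addition limits bridging, and a plateau in the new coating's activity identifies a saturated reference.
5. Wash, equalise particle counts and record initial landing rates on a biotin surface, subtracting a blocked control. Stay well below the transport limit, where differences disappear.
6. Calculate m = N × (rate/reference rate), with saturated loading N no greater than four. This assumes landings are proportional to protein count.
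7. Multiply the gold concentration by 1 − exp(−m), since empty probes cannot label. Use that active concentration to scale a pilot field to fifty labels.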